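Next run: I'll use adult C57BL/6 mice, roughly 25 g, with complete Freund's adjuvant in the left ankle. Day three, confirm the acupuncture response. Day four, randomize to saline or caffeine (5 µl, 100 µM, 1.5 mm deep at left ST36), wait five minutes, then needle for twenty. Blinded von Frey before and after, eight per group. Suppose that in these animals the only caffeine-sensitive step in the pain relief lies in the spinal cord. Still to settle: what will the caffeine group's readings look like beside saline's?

Caffeine is a competitive adenosine receptor antagonist and needs roughly 10 µM or more at the receptor for substantial blockade. It crosses membranes and enters the CNS readily, so some of a local injection could reach the cord within the 25 minutes. What matters is how much.

The injection contains 5 µl × 100 µM = 0.5 nmol, which is about 0.1 µg, or 4 µg/kg. Fully absorbed into roughly 15 ml of body water, that gives around 30 nM, several hundred times too little. Even a transient peak tenfold higher would fall well short. An effective concentration will exist only near ST36, where, by assumption, there is no caffeine-sensitive step.

The caffeine group should therefore look like the saline group. Both will start with a hypersensitive left paw, and both will show similar relief after needling, with higher withdrawal thresholds or fewer responses to a fixed filament, within the scatter expected for eight mice. The spinal step will keep working because this dose leaves it essentially untouched.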